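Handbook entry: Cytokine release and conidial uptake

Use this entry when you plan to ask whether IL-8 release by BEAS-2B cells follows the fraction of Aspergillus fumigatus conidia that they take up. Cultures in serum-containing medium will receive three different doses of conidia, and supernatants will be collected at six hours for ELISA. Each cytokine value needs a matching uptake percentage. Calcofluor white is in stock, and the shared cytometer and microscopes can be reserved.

1. Take every uptake value from confocal z-stacks. Calcofluor exclusion by flow is quicker, but most conidia in these cultures read as unstained even though they have not entered a cell. Gates from cell-free conidia, including those matched for time and medium, would have you plotting IL-8 against badly inflated numbers.
2. Label the whole inoculum with calcofluor beforehand, so that the dye simply marks each spore. Whether prelabeling alters uptake is not established.
3. Save the supernatant, then wash and fix the cells. Apply fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes) to outline their membranes.
4. Image from the base of the cells to the top, and accept only conidia enclosed in all three dimensions. A single section can make surface spores appear internal.
5. Calculate 100 × internal conidia ÷ all cell-associated conidia. The added dose is the wrong denominator because many spores wash off. Expect a small minority to be inside at six hours.
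6. Pair each IL-8 value with the imaged percentage from that culture.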